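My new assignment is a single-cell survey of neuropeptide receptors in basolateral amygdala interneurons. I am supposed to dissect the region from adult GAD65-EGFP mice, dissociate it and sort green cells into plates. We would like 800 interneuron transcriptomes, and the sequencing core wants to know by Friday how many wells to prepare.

I should request at least 1,200 wells. Despite this line's selectivity in cortex, roughly a third of green cells here seem to be principal neurons. They are themselves fluorescent, so cleaner sorting will not remove them. The evidence is thin, so I will first stain several brains for CaMKII, measure the positive fraction p among green cells, and revise the order to at least 800/(1 − p). Before analyzing receptors, I will classify each transcriptome by Slc17a7 versus Gad1, Gad2 and Slc32a1. Otherwise I could credit interneurons with receptors that belong to excitatory cells.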